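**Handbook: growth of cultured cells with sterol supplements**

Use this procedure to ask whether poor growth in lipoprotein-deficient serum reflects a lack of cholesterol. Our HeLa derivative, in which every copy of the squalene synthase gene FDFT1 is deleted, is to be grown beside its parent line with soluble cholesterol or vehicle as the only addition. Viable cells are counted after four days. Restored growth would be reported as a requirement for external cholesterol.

Cholesterol rescue is ambiguous when the supplement can undo the block. In activated human CD4+ T cells, for example, soluble cholesterol given with 25-hydroxycholesterol restores the SREBP-2 target transcripts that the oxysterol represses. Here the block is a gene deletion. There is no inhibitor to counteract or keep out of cells, and no supplement can restore the missing enzyme, so the ordinary reading holds.

1. Seed both lines at equal, low density, so that crowding does not cap growth.
2. After attachment, wash and change to medium with lipoprotein-deficient serum, because ordinary serum supplies cholesterol.
3. Add cholesterol or vehicle to replicate wells of each line. The parent shows how cells with intact synthesis grow in the same medium.
4. Count viable cells on day four, which allows time for stored sterol to run down.
5. Express each count relative to the parent under the same treatment, to account for general effects on growth.
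6. When cholesterol restores growth of the deletion line, report that its growth in this medium was limited by cholesterol supply.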